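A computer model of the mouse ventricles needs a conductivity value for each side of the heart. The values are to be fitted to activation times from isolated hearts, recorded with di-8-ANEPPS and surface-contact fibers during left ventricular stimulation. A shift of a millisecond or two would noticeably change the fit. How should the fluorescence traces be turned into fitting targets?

Mark two-phase upstrokes, then time every site at its Savitzky–Golay derivative peak.

Right ventricular signals often combine a fast rise of height F with a slower climb of height S. Half amplitude then becomes (F + S)/2 instead of F/2, so the crossing comes later. Such sites average about 2 ms late, which the model would absorb as lower conductivity. The steepest slope stays within the fast rise, and timing it roughly halves the error.

Report both timings, and fit a 1–3 ms delay at marked sites only after unipolar electrograms confirm it.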